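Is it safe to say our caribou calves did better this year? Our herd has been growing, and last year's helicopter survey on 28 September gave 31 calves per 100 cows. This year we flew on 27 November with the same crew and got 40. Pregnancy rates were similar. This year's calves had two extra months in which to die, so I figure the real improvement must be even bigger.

Not yet. Observed ratios can rise through autumn while calves die, possibly because mothers join visible groups late. Using past surveys from growth years, regress ratio on day of year and year. With the daily slope b, your adjusted difference is 9 − 60b. Recalculate at both confidence limits of b, and include sampling error. In a growing herd, two months might add around 20 calves per 100 cows, although that rests on limited regional evidence. If timing and sampling error could cover your nine, report that improvement is not established.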